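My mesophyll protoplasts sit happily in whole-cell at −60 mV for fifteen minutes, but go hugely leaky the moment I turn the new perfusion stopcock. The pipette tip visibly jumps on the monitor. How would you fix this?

The jumping tip says that movement is tearing the seal, most likely because turning the stopcock transmits force from your hand to the rig. Mount the stopcock on a separate stand off the air table and connect it with a slack loop of soft silicone tubing. Anchor that tubing to the table and again near the chamber, clear of the headstage, manipulator and their cables.

The next possibility is a pressure surge when the line opens. Lower the reservoirs, match their fluid levels and add a flow restrictor to give about 0.5 mL/min. Point the inlet at the chamber wall, away from the cell, and prime every line, since trapped air makes the flow kick. Ideally, have control bath running before you seal, so that switching changes only the solution.

You can separate these in five minutes without a cell. Park a pipette just above the glass, clamp the line on both sides of the stopcock and turn it. If the tip still jumps, the coupling is mechanical. If it moves only when liquid can flow, it is the surge. In either case, check that the holder cap, its rubber seal and the headstage clamp are snug, because any play magnifies a small knock. If the bath level rises and then drops suddenly, adjust the outlet until it sips continuously.

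Should the stopcock remain troublesome, replace it with pinch valves feeding a small manifold, preferably solenoid ones so that you touch nothing during a recording. Lifting the protoplast slightly off the glass after break-in also helps if it comes away easily, since it can then move with the pipette. Keep the flow gentle if you do this.

Once the tip stays still through ten switches, try a cell with identical bath in both reservoirs. A steady holding current at −60 mV through several changes tells you it is fixed and gives you your switching control.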